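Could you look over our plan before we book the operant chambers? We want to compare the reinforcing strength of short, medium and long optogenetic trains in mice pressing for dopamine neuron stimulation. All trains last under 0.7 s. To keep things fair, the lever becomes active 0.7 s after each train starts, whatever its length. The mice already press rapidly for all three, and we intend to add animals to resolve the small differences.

Your 0.7 s window leaves almost no pause after the longest train and little after the others. It equalizes availability, but all three may still hold mice near their maximum pressing speed. More animals would not remove that ceiling.

Change the schedule first, starting with a 1 s wait measured from the end of stimulation. Withdraw any cues, then test each train in its own session through 10-minute blocks with waits of 0, 1, 3, 10 and 0 s. Look for recovery at the end. Keep separate tallies of unrewarded presses during stimulation and waiting. Test the within-animal train by wait interaction on square-rooted press counts from the last five minutes of each block.

Findings vary across labs, so let a pilot set the value. Mice may largely quit at 3 s, although rats can persist at 20 s. Raise the wait slightly if all trains stay high, and lower it if all crash. Pilot 5–10 presses per reward as well, bearing in mind that this range comes from frequency comparisons in rats.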